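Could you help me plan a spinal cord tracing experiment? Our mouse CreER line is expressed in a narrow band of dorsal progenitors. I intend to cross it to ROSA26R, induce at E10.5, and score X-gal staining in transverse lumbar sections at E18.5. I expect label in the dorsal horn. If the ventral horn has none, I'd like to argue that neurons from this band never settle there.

In the forebrain, unstained regions can contain true descendants, so guard against that in the cord too. Start by comparing pulses on successive days, making sure Cre recombines efficiently before your neurons are produced. Well-driven ROSA26R marks most adult forebrain neurons, although completeness varies between labs and thin evidence suggests some escape detection. Check your cords with β-gal and neuronal antibodies.

Then breed a separate Tau reporter cross, which shows neurons but not progenitors, keeping dose, age and levels identical. Reproducible ventral label means dropping your claim. Otherwise, write that none was detected, specifying driver, timing and reporters.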